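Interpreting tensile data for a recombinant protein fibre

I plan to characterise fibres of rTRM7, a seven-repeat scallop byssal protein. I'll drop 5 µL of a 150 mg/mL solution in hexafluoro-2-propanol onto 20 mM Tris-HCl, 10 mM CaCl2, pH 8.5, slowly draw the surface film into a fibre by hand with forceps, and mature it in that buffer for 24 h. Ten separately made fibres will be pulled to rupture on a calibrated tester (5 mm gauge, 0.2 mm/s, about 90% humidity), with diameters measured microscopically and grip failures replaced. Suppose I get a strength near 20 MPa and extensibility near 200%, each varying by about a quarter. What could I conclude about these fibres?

The first thing I would weigh is the hand drawing. Its speed could change how the film folds and how far the chains align, with faster drawing plausibly giving stronger, less extensible fibres. But your ten fibres are made separately, so ordinary handling differences are already included in the scatter. To overturn the general description, they would have to produce several-fold changes, whereas you see about a quarter from all sources combined. If that is a standard deviation, the 95% confidence intervals on your means are roughly 16–24 MPa and 165–235%. Another operator could get somewhat different averages, so the values belong to this preparation method.

I would also consider the cross-section, since a gathered film need not form a solid cylinder. A 10% error in effective diameter gives about a 20% error in strength, and pronounced flattening could give more. That limits fine comparisons with other materials, but is unlikely to change the order of magnitude and does not affect extensibility.

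Finally, water plasticises protein fibres, so drying could stiffen them during the test. At 0.2 mm/s, your 10 mm extension takes about 50 seconds, and 90% humidity limits water loss. Thin fibres can still equilibrate quickly, so describe these as measurements in humid air, which may differ from submerged ones.

You can conclude that rTRM7 alone, processed this way, forms reasonably reproducible, highly extensible fibres of modest strength, reaching about three times their original length and bearing about 20 MPa at roughly 90% humidity and a strain rate of 4% per second. State that the stress is based on the initial area, assuming that is how you calculate it. Showing that the stretch is recoverable would take loading and unloading cycles, and attributing it to calcium would take a calcium-free comparison.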